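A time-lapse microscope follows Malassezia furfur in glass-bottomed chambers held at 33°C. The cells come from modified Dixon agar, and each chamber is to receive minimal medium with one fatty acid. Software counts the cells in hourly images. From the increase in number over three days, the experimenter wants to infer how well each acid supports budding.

Malassezia cannot make its own fatty acids, so new cells must draw on the test acid, leftover lipid or the detergent. When lipid is limiting, a rough balance is:

New cells ≈ yield × (accessible test acid + leftover lipid + lipid from detergent).

Counts describe the test acid only if the carrier permits its use and the other two terms vanish.

The first condition matters most. Brij-58 meets it for Saccharomyces synthase mutants, yet starved M. furfur does not multiply in Brij even with 1 mM oleic or palmitic acid. Whether inhibition or failed delivery is responsible is unknown, and lower concentrations also fail. Tween permits growth but contributes mixed fatty acids through the third term. Tergitol NP-40 at 1% allows efficient growth on either acid and none alone, so it is the carrier to use. Nonidet P-40 is not the same product.

The leftover term may account for weak growth in older Brij recipes. To remove it, harvest into water without Tween and shake about 5 million cells per ml in lipid-free, detergent-free minimal medium at 33°C for three days. With a viability half-life near a week, survival is 0.5^(3/7), or about three quarters. Saccharomyces synthase mutants die far too quickly for this step.

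Next, supply the first term. Warm 10 mM acid in 10% Tergitol until dissolved, filter, and rewarm saturated stocks on the day. Dilute stock and cells tenfold each into minimal medium, then image hourly for 72 hours. Long saturated acids can form particles, so subtract counts from matching cell-free chambers and verify that the objects are yeast. Calculate doublings as log2(final count / initial count).

Finally, test the assumptions. Tergitol alone should yield no increase, palmitic and oleic acids similar increases, and 2 g/l ox bile with Tergitol a larger one. If Dixon medium restores budding in about a day but palmitic acid does not, examine the carrier. Any negative applies only to the free acid. The evidence comes from shaken cultures of one strain per species, so first compare carriers in your chambers, with and without palmitic acid.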